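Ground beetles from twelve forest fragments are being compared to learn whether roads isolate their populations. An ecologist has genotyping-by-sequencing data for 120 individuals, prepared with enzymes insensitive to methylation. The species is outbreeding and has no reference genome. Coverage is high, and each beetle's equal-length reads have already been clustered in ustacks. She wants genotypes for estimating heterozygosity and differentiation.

**Question 1. How should she identify the loci that the beetles have in common?**

She should apply ustacks a second time. The conventional choice, cstacks, may finish without complaint while omitting most shared tags, and high coverage can worsen the omission.

She extracts all consensus sequences, gives each a unique identifier incorporating its beetle, and concatenates them into a mock FASTQ with one high quality value throughout. She then runs ustacks with `-m 1`, because even a lone record describes a complete locus. For variable material, `-M 2 -N 4` is a sensible starting allowance for differences between individuals. Finally, she tallies distinct beetles per cluster and keeps those reaching her threshold, for example 60 of 120.

**Question 2. What must happen between that filter and the final genotypes?**

She must remove allelic duplicates. If both alleles of a locus enter the reference, each draws its own reads, and a heterozygous beetle appears homozygous at two loci. This can hide half the SNPs at a permissive presence threshold, though fewer at a strict one.

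She therefore performs an all-against-all blastn search and saves one member of each group that is at least 98% identical. She also screens for repeats, since her enzymes do not favour low-copy DNA. She then aligns each beetle's trimmed reads using Bowtie 2 and calls SNPs in GATK, demanding approximately eight reads per genotype. If paired reads were joined end to end for the reference, she discards SNPs beside the junction, where indels cause artifacts.

**Question 3. How can she tell whether it worked?**

The approach has only modest support, from plants and older programs, so she should also run cstacks with comparable settings. Her reference should contain nearly all its shared tags, with little gain if cstacks is performing well. Shared tags should increase and then level off as read subsamples grow. Getting fewer SNPs after relaxing the presence filter points to remaining allelic duplicates. Excess heterozygosity or conflicting genotypes within tags suggests merged paralogs, which calls for fewer allowed mismatches or a higher identity cutoff.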